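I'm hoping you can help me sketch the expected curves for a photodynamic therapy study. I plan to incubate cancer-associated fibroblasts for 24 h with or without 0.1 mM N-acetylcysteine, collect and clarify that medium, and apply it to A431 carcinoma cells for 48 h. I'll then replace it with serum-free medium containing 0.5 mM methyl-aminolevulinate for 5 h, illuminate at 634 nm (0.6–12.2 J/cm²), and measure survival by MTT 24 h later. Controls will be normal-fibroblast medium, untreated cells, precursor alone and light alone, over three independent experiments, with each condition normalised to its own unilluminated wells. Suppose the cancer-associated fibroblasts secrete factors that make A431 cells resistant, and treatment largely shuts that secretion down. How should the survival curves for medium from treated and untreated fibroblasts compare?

If these curves misled you despite clean controls, the likeliest hidden step would be the medium transfer. N-acetylcysteine travels with the conditioned medium, so the A431 cells are exposed to it too. Your dark, light-only and precursor-only wells would not reveal an antioxidant effect that appears only during photodynamic treatment.

For direct scavenging to matter, though, enough would have to be present at illumination. You start with only 0.1 mM, well below the millimolar levels usually used for protection. It then spends 72 hours in warm medium, where much of the thiol oxidises, and you replace that medium five hours before the light. Even a rough 5% residue with no decay would leave just 5 µM, against millimolar glutathione inside the cells. A lasting boost to glutathione should also be small, because ordinary medium already supplies comparable amounts of cystine. Any such protection would raise survival and shrink your expected difference, so it would not create it. Adding the compound to untreated fibroblast medium after collection would check for direct effects, but I wouldn't expect much.

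The other possibility is that the media alter A431 growth, leaving different cell densities at illumination. Normalising each condition to its own unilluminated wells corrects for cell number and baseline MTT activity. It would take a marked difference in confluence to change sensitivity itself, and you would see that in the raw dark readings.

I would sketch both curves starting at 100% and falling with light dose. Medium from untreated cancer-associated fibroblasts should give the higher, right-shifted curve. Medium from treated fibroblasts should give lower survival and a lower half-killing dose, approaching the normal-fibroblast curve. Expect little separation at 0.6 J/cm², the clearest gap at intermediate doses, and possible convergence at 12.2 J/cm² if killing is nearly complete.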